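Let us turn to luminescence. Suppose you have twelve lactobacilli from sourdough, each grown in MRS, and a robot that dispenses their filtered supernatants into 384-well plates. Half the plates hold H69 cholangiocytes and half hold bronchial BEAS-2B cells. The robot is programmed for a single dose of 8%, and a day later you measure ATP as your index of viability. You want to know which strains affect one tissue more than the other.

Every well reports the broth's effect along with the bacterium's, and lines can differ tenfold in broth tolerance. Expect about 3% MRS to halve an MTT signal in BEAS-2B, against about 30% in H69. At 8%, every strain could look airway-selective, and no matched control restores cells the broth has already overwhelmed.

Those estimates are thinly supported, so check them with your ATP readout. Dilute uninoculated broth twofold on each line, down past 0.1%. Choose a dose leaving both at least 90% viable, then screen there, dividing each result by its broth control.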